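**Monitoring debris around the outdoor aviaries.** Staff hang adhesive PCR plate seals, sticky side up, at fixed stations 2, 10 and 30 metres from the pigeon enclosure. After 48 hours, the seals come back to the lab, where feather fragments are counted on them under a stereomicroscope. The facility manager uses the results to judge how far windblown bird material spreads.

Seals are a poor choice for airborne DNA metabarcoding, where their extracts give non-specific PCR bands and dry cotton with DNeasy Blood & Tissue is preferable. This procedure ends in a visual count, so that difficulty cannot arise. Use the seals as normal.

1. Mark an equal counting area on the back of every seal, so that stations are comparable.
2. Peel off the liner only at the station, because feathers on clothing can otherwise stick during transport.
3. Open and immediately box one extra seal, which reveals debris picked up through handling.
4. Log exposure times, wind direction and rainfall, since weather alters both spread and retention.
5. Retrieve each seal into its own lidded dish, face up, to protect the catch.
6. Scan the marked area at a fixed magnification with a fixed minimum fragment size, so that different observers count alike.
7. Report fragments per square centimetre per day against distance, repeating on several dates because a single wind pattern can mislead.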